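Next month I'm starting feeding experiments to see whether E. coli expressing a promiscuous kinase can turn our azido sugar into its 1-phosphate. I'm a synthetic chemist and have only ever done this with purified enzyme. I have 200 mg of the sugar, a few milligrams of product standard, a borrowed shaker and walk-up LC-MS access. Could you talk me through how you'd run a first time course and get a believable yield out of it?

I'd use resting cells and analyse both cells and medium. The phosphate may stay inside, but charge doesn't guarantee that, since transporters or leaky cells can release it even when a culture looks healthy.

- Induce overnight at 20 °C, wash, and resuspend at OD600 10 in M9 with glycerol to supply ATP.
- Shake 5 mL triplicates at 30 °C with 2 mM sugar, plus empty-vector and cell-free controls. This uses roughly 10 to 15 mg.
- Spin 0.3 mL samples at 0, 1, 3, 6 and 24 hours. Keep the supernatants and immediately extract the unwashed pellets in cold 40:40:20 acetonitrile, methanol and water. Avoid DTT and TCEP, which reduce azides.
- Use negative-mode HILIC, calibrating in control extract and medium, and spike before extraction to check recovery.

Report total moles of product (pellet plus medium, each corrected for recovery) over moles fed, alongside leftover sugar. If the sugar sits untouched, try lysate with ATP and magnesium. Conversion there points to poor uptake.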